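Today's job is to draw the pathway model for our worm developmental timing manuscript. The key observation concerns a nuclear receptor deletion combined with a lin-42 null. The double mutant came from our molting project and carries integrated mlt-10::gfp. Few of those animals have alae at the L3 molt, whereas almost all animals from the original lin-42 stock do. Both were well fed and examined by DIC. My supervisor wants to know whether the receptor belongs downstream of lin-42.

A quick diagram would credit the receptor with suppression that the reporter could produce alone. The double differs from the original stock by both the deletion and mlt-10::gfp, and that multicopy array can leave only a minority of lin-42 nulls with early alae.

I therefore need the double mutant without the array. I will score it beside the unmarked single mutant, adding lin-42; mlt-10::gfp to measure the reporter's contribution. All will hatch onto uncrowded food, with more than fourfold extra eggs to cover larval arrest. After verifying vulval invagination as my L3 molt landmark, I will classify alae by DIC as absent, partial or complete. Fisher's exact test then applies to both the any-alae and complete-alae fractions. Twenty or so animals per genotype should reveal a large effect.

If the unmarked double still loses its alae, the genetic interaction has support and I can consider pathway order. If the alae return fully, our observation does not support that arrow. It stays out of the figure until I know.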